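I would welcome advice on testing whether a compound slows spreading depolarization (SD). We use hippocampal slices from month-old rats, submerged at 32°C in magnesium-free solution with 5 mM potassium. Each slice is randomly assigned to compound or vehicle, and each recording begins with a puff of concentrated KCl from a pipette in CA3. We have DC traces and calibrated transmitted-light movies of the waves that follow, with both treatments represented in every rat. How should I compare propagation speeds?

Most people would plot the wavefront's distance against time and compare the slopes between treatments, and that is right here. Submerged rat slices are a poor choice when you must wait for SD to arise spontaneously in this solution, because they mostly give seizure-like events instead. Your KCl puff triggers SD directly, so that limitation does not apply and you can keep your animals and chamber.

With treatment labels hidden, confirm that each wave has an accompanying large negative DC shift. Trace its path through the same tissue layer in every slice, starting beyond the area directly reached by the puff. At several points along that path, take arrival as the time when transmission reaches half its peak rise. Fit distance against arrival time and express the slope in mm/min.

Average the speeds for each treatment within each rat, then run a paired comparison across rats. Report the mean difference and its 95% confidence interval. List any failures to propagate separately by treatment, without entering them as zero speeds.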